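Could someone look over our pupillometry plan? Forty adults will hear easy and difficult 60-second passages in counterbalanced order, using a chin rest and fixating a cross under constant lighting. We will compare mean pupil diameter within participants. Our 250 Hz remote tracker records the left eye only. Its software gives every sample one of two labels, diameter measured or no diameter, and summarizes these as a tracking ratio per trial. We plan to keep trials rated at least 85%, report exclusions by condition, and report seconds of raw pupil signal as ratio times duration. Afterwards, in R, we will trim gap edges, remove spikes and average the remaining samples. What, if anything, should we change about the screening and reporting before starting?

Each 60-second passage should produce 15,000 samples from the left eye. Every sample either has a diameter or lacks one, so there is no third category that could count as tracked while containing no pupil measurement. With only one eye recorded, the ratio also cannot be inflated by counting moments when just the other eye was visible.

The software then reduces those labels to a proportion. Multiplying it by duration gives the time for which a diameter was reported, so 85% corresponds to 51 seconds. Blinks and tracking losses fall in the remainder. A partly covered pupil can still yield a bad diameter, but that belongs in a quantity described as raw signal. Samples vanishing from the file altogether could upset the arithmetic, although nothing here suggests that is happening.

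At screening, each trial is either kept or excluded. Difficult passages could change blinking or movement and so be rejected at a different rate, which the planned reporting by condition will reveal. Nine seconds of permitted loss should accommodate ordinary blinking for most people using a chin rest. Anyone who loses every trial in one condition will necessarily drop out of the paired comparison and belongs in that same exclusion report.

In R, some measured samples will be discarded as gap edges or spikes. The averages will therefore rest on fewer seconds than the raw figure, particularly when gaps are numerous. That would mislead if the figure were called usable or analyzed signal, but the plan names it correctly. A minute-long trial should ordinarily retain plenty for a mean, and interpolation is unnecessary for that purpose.

Finally, the surviving samples become condition means. Fixation limits apparent size changes from gaze angle, constant lighting limits light responses, and counterbalancing spreads fatigue across conditions. The two pupils normally move together, so recording only the left costs little.

I would start with the screening and reporting as written, keeping the 85% threshold, the exclusions by condition and the seconds labeled as raw signal. I am confident that the ratio supports this use and that no change is needed.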